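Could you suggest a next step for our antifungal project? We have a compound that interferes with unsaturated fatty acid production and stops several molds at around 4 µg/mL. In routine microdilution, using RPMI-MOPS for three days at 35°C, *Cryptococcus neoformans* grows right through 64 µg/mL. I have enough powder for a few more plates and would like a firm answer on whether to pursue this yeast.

Most people would first repeat the assay with fresh stock, but another run in air would share the same blind spot. Tissue contains about 5% CO2, which can make this yeast sensitive to membrane-directed compounds.

Spend your powder on twin plates from one inoculum. Incubate one in air and one in 5% CO2, keeping both at 35°C for 72 hours. Read each against its own well-grown, drug-free control. Pursue the yeast if CO2 reproducibly brings the inhibitory concentration near your mold values, and shelve it if neither plate responds. Few compounds have been examined this way, so yours needs its own test.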